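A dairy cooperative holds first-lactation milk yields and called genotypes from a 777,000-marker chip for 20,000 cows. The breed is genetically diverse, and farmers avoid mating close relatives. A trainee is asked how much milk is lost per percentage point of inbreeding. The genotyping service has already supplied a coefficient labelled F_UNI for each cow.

**1. What would a quick F_UNI regression get wrong?**
It would probably understate the loss. Chance homozygosity at common SNPs adds noise when the causal recessives are rare.

**2. What should replace it?**
Regress yield on F_ROH, the autosomal fraction in homozygous runs over 1.5 Mb, and divide the slope by 100. Revalidate that human threshold for cattle.

**3. Results elsewhere conflict, so how can the trainee check?**
Compare the slopes. F_UNI's should be about var(F_ROH)/var(F_UNI) times F_ROH's, and F_ROH should prevail when they share a model.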